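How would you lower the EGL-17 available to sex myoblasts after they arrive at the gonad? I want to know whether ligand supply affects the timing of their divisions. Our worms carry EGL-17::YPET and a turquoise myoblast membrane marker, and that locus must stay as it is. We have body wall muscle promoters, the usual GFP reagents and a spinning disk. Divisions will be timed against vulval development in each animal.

A general developmental delay is the confounder most people would mention, but timing against each animal's vulva allows for it.

With the gene left alone, you must intercept its product, and an existing tag invites you to use an all-purpose binder. Such binders can succeed with one tagged protein and fail with the next. Unless you observe the removal, an unchanged response may simply reflect an unchanged supply.

Your tempting choice would be Morphotrap, the membrane-anchored anti-GFP nanobody. In muscle it captures Wnt but no visible EGL-17::YPET, a difference that remains unexplained. You could record normal divisions and declare them insensitive to a reduction that never occurred.

Use the ligand's receptor as the sink. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour and cross it in. The isoform must be 5A. Confirm that muscles near the source acquire YPET signal only with the construct, as capture is established with a different tag.

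This sink also acts during migration, and about half the myoblasts will end up misplaced. Restrict your comparison to those centred over the uterine cells and P6.p, so that distance from the source doesn't confound it. Quantify ligand inside their outlines in z-projections, and compare matched stages with a Mann–Whitney test. Expect reductions at both the one-cell and eight-cell stages, and verify them before interpreting the division times.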